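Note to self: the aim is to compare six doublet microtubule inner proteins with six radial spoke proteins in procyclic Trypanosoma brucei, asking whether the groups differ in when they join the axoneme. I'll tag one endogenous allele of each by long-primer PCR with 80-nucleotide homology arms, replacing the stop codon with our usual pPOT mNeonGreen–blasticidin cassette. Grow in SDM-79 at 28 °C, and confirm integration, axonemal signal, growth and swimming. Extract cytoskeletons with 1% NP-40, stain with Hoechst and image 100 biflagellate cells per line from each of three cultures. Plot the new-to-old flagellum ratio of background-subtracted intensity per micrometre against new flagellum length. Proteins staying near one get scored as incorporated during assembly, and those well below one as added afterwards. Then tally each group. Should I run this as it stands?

A dim new flagellum could simply contain immature fluorophore. But mNeonGreen typically matures in tens of minutes or less, against four or five hours of flagellar growth. Assuming 4 µm per hour and a 15-minute delay, about a micrometre is dark, giving a ratio near 0.9 at 10 µm. Halving that ratio would take a delay of well over an hour, so my length plot should cope. Detergent could strip loosely docked protein, but stable incorporation is a reasonable definition of joining. And 300 cells per line should easily separate one from a half, although six proteins per group will reveal only a strong group difference.

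What have I left out? I'm treating the tagged protein as though it were supplied on its normal schedule. Inserting this cassette at the stop codon displaces the native 3′ UTR, and trypanosomes, with their polycistronic transcription, rely heavily on that region to control message abundance and timing. Many flagellar transcripts vary through the cell cycle.

How large a shift would matter? In a typical nine-hour cycle, making a protein two or three hours early covers about half of flagellar growth. A protein that normally joins late because it is made late could then score as incorporated during assembly. If docking-site availability sets the timing, the UTR may hardly matter, but I don't know which applies. Dividing by the old flagellum cancels a constant brightness change, but not a changed schedule. Sharing one cassette could erase a real group difference, and normal localisation, growth and swimming wouldn't expose that, especially with an untagged allele present.

I can't say the timing would be distorted, but I'm fairly confident it is worth avoiding for the price of different primers. I'll tag all twelve at the N terminus with pPOT, keeping their native 3′ UTRs, and run the validation and imaging as planned.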